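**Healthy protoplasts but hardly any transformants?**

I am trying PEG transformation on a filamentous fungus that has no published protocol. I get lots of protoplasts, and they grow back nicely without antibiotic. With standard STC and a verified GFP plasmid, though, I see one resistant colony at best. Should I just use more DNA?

**Best answer:** First test the sugar in your STC and PEG solutions, because it can make or break transformation. Cross mannitol, sorbitol and sucrose (200 g/L) with 20%, 40% and 60% PEG4000 in triplicate, keeping cells, DNA and plates the same. Judge by transformants, as the best sugar for regrowth may yield almost none. Include mannitol even though it needs warming to dissolve. With 40% PEG, it can improve Ilyonectria yields by tens of times. That rests on little evidence, and fungi differ, so let your own counts decide.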